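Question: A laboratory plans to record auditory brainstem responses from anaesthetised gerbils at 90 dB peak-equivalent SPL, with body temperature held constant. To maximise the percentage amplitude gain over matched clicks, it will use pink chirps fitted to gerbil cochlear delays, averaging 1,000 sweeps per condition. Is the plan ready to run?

Model answer: Human delays would suit a gerbil poorly, but these are fitted to the species.

The plan does assume that staggered inputs act on separate targets. If two share a target, staggering may diminish its response, especially when the stray input is strong. Intense low frequencies spread basally in mammalian cochleae, so the gerbil's base could lose amplitude. The laboratory might then mistake a small benefit for badly fitted delays.

In humans at this level, chirps shrink basal contributions, probably by desynchronising on- and off-frequency responses. Pink spectra enlarge the loss without raising percentage apical gain, giving less benefit than white even for wave V. In gerbils this is only a suspicion, so a pilot should come first. Record white and pink click–chirp pairs in quiet and in spectrally matched highpass noise, with octave-spaced cutoffs spanning gerbil hearing. Subtract successive responses and compare amplitudes within bands. If the effect applies, basal changes should be negative, and more so with pink. Adopt whichever spectrum gives the greater broadband gain.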